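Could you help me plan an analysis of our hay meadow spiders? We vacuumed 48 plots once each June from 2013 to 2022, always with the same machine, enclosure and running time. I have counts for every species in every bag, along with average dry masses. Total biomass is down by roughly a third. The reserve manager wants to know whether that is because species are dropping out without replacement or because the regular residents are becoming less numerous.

Even two bags collected on the same day would hold different species, so you need a noise baseline. The crucial choice is to build it inside each bag. If you pooled years and reshuffled spiders at the observed totals, a one-third drop in every species would be reproduced in full, and subtracting it would erase your decline.

1. For a bag of N spiders, draw k from a Poisson distribution with mean N/2, trying again if either half would be empty. Pick k spiders without replacement for A, leaving B.

2. Compare A to B and B to A. Species exclusive to the first contribute their biomass as a negative loss, those exclusive to the second contribute gain, and the remaining change belongs to residents. Label these controls lag zero.

3. Partition between years using those same halves, A to A and B to B. Whole bags miss fewer species and would not match your controls. Express everything per half-bag.

4. Start from each of 2013 to 2017, keeping all lags with at least two year pairs. Try other starting windows too.

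5. Regress each component on lag, controls included, with random effects for plot, starting year and comparison year. Use sign(x)√|x| if residuals have heavy tails. Watch which components move away from their lag-zero values.

6. Fit this to 1,000 random subsets in which no plot-year is reused. Give the median and the 2.5th and 97.5th percentiles.

7. Refit without controls to see whether they create the trend, then without species occupying under 10% or 30% of plots. Graph controls and coverage, about 1 − singletons/N, by year, since noise changes as catches shrink.

Evidence that halves mimic real replicates is limited, and clustered spiders could make them understate noise, so collect some duplicate bags next June. Tell the manager that weather can still affect catchability and that "lost" means no longer caught.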